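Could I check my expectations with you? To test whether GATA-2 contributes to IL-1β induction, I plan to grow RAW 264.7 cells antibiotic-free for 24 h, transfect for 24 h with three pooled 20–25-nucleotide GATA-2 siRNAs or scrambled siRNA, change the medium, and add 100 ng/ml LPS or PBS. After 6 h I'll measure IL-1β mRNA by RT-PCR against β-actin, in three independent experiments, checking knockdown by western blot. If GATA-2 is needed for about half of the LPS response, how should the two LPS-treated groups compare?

Macrophages can sense foreign RNA, so I wonder whether transfection itself could induce IL-1β. To matter, it would have to rival LPS or differ markedly between the siRNAs. But short duplexes are generally weak stimuli beside 100 ng/ml LPS, both groups are transfected, and your PBS wells would reveal any raised baseline. That shouldn't change the comparison. LPS should therefore induce IL-1β strongly in the scrambled group, and knockdown should remove GATA-2's share. If the western shows good depletion, expect IL-1β/β-actin in the GATA-2 siRNA group to be roughly half that of the scrambled group, somewhat higher with partial knockdown, and both well above PBS.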